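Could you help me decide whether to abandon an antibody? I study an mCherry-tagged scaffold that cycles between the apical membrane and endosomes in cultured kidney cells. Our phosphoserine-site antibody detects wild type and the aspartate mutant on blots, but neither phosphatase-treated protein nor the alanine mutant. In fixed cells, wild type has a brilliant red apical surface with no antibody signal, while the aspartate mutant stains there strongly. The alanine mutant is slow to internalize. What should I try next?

Normally you would require wild type to stain and both mutants to be blank, but that assumes the abundant pool is phosphorylated. Your slow alanine mutant suggests that phosphorylated scaffold leaves the surface. Aspartate keeps its epitope despite phosphatases, so its staining demonstrates apical detection, though not phosphorylation. Keep the antibody for now. Block recycling with a treatment that visibly accumulates mCherry inside, and stain treated and untreated wild-type, alanine and knockout cells. Look for internal staining that follows mCherry only in wild type, remembering that treatment could itself induce phosphorylation.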